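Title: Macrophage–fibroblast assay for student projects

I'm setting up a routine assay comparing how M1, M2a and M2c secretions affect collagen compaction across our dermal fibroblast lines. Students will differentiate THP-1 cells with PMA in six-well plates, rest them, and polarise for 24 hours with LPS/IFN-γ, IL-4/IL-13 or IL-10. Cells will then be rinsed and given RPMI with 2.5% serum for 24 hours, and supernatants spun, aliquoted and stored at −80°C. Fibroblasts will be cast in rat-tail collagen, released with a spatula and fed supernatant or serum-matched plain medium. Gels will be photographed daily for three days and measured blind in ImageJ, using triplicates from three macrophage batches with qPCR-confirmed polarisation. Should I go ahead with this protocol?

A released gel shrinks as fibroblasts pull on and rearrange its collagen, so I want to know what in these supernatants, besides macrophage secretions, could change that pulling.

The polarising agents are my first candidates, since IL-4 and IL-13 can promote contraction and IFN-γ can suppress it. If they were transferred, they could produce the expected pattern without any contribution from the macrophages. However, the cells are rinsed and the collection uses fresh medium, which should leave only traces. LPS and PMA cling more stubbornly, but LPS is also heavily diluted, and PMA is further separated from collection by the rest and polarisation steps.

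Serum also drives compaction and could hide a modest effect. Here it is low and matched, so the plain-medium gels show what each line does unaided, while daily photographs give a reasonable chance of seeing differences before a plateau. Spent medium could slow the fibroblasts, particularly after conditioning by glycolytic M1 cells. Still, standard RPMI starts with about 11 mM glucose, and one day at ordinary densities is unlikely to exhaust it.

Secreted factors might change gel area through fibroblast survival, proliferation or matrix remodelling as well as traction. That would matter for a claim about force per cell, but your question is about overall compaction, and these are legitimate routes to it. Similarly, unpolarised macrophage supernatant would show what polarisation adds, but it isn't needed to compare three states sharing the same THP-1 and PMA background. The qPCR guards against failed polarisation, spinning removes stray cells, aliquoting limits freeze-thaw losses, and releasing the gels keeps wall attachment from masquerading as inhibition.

So far I have only asked what unwanted material might reach the gels. Could something you want be missing? The rinse removes everything secreted during the first 24 hours, which is harmless only if the cells go on making the same mixture without stimulation. For M1 cells I doubt that. LPS drives a rapid pulse of inflammatory cytokines such as TNF-α and IL-1β, followed by feedback that damps production. Much of the distinctive M1 output is therefore likely to be in the medium your students discard.

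The second day's supernatants could then be much more alike than the first day's, even with convincing qPCR results. Every batch would share that bias, and the class could reproducibly find no subset difference because of when the medium was collected. I can't tell how complete the loss would be in your cultures, but keeping the first supernatant costs little.

I would therefore not go ahead with the late collection alone. Freeze the 0–24 hour medium from all three batches as well, and compare it with the 24–48 hour medium on one fibroblast line at 2.5% serum before fixing the routine. Include agents-only medium for each subset, incubated without cells for 24 hours, so that direct effects of the polarising agents are not credited to secretions.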